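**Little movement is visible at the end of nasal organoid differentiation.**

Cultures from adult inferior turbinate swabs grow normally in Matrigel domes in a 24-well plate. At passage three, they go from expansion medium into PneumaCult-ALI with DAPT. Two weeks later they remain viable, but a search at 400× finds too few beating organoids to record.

Most people extend DAPT treatment, but check for lumens first. Nasal organoids commonly remain solid, which probably denies cilia room to develop.

If cavities are missing, hollow out the next batch before differentiating it. Use Advanced DMEM/F-12 supplemented solely with HEPES, GlutaMAX and penicillin/streptomycin stocks, each at 1%, for four days, changing it on day 2. Follow with complete PneumaCult-ALI and 10 µM DAPT, renewed on alternate days. Look for beating after 6–10 days.

This remedy has a mixed record across laboratories, so verify it against wells switched without pretreatment.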